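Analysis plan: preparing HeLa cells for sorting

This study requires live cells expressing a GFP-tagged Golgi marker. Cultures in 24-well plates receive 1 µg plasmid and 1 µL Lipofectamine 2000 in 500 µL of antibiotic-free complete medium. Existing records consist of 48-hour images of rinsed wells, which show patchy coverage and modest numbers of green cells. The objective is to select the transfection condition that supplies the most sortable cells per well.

The main comparison will be transfection with and without caspase inhibition. Lipofection can cause extensive apoptosis even in complete medium, and rinsing discards the evidence. Blocking that death may increase both the surviving number and the proportion expressing GFP.

Triplicate wells will receive Q-VD-OPh at 10, 30 or 100 µM, or vehicle, with DMSO held at 0.2%. Treatment will begin 20 minutes ahead of the complexes and continue through the 48-hour harvest, including any refeeding. Untransfected wells will provide the baseline.

Each supernatant will be combined with its trypsinized cells before counting, viability staining and fluorescence measurement. The primary outcome will be calculated as follows:

Yield = total cells × viable fraction × GFP-positive fraction among viable cells.

Reduced PARP cleavage in parallel wells will serve as confirmation that apoptosis was blocked. Because the optimal dose is unknown and few lines have been examined, we will adopt the lowest concentration giving the full gain, and only if it outperforms vehicle. Treated cells will not be used to investigate caspase-dependent processes.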